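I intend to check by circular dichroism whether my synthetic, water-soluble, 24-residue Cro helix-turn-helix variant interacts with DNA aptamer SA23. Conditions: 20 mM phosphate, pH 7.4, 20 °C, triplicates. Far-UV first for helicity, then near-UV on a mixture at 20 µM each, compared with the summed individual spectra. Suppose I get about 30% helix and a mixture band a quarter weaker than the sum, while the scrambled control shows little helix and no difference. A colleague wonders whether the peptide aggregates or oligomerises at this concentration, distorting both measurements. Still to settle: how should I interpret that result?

Your two measurements follow different molecules. The far-UV spectrum of the peptide alone reports its backbone, while the near-UV band comes overwhelmingly from stacked DNA bases. Peptide self-association alone therefore has very little near-UV signal to change, and any association already present at 20 µM is included in the spectrum you add to the sum.

Could oligomers inflate the helicity? Amphipathic helices can stabilise one another, but a short, water-soluble peptide at roughly 0.05 mg/mL is unlikely to associate strongly, and 30% helix, about seven residues on average, is ordinary for a partly folded monomer. Peptide lost to the tube walls would lower the apparent helicity and weaken the mixture effect. Unchanged mean residue ellipticity between about 5 and 50 µM would answer your colleague, although even an oligomer would have to interact with the DNA to alter its band.

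The other route is that peptide and DNA clump together on mixing, so that DNA leaves the beam or its spectrum is flattened. That would need to remove or obscure about a quarter of the DNA. At one peptide per aptamer, a few positive charges face dozens of phosphates, leaving the complex strongly negative and far from the neutralisation that favours precipitation. Your scrambled peptide has the same charge and does nothing, which also argues against simple electrostatic condensation or a systematic dilution error. You can confirm this by checking for a flat absorbance baseline above 320 nm and unchanged A260 after a brief spin.

I would interpret the result as a partly helical peptide interacting with SA23 in a way that depends on the peptide's sequence and alters the aptamer's base stacking or conformation. Aggregation is an unlikely explanation. The 25% change is not the fraction bound, and it does not establish affinity or a preference for SA23 over other DNA, which would need a titration and a control oligonucleotide.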